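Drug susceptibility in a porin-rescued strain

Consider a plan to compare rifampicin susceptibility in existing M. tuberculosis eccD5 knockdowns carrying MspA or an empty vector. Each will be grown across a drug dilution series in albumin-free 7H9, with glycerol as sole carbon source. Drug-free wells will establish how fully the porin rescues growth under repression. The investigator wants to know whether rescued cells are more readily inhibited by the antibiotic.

Standard 7H9 already contains two inhibitors of this porin-bearing knockdown: zinc and copper, each active alone. Iron is tolerated. The strain lags without drug or repression, which understates rescue and could be mistaken for antibiotic sensitivity. Wild type expressing MspA shows no such delay, and a copper-free recipe still supplies zinc.

Prepare base lacking both metals, ferric ammonium citrate, sodium citrate and albumin-dextrose, with 0.5% glycerol and 0.01% tyloxapol. Run every dilution series and drug-free control in it, timing readings by the slower growth of wild type there.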